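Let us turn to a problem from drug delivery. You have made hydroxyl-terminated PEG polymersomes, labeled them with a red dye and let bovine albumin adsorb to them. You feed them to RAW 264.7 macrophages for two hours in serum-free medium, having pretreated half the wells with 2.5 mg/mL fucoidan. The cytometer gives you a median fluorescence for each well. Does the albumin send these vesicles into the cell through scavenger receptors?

Most people would look for a drop with fucoidan, but that assumes fucoidan only blocks. Under these conditions, it also increases uptake of protein-free polymersomes, and that boost can cancel a real blockade. So run bare vesicles alongside, with and without fucoidan. Subtract the cell-only background, then divide treated by vehicle fluorescence for each particle type within each replicate. If the bare ratio exceeds one and the coated ratio falls below one, you have support for albumin recognition. Similar rises give you none. And if only the bare signal climbs, blockade may be hiding in your flat result.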